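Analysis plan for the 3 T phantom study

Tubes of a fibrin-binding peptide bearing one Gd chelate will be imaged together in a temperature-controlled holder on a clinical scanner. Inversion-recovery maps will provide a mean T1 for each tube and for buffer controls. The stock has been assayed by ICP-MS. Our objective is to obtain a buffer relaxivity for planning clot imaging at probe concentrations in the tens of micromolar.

A single slope across the tubes could overstate dilute relaxivity, possibly about twofold, because peptide conjugates can self-associate and the strongest solutions dominate the fit. Support for this effect comes from few compounds, so we will test ours directly.

The phantom will hold eight concentrations spanning 0.02–2.5 mM Gd, with buffer and dilute tubes in triplicate. Each tube will yield its own r1, calculated as its rate, 1/T1, minus the buffer rate, divided by concentration. We will pool values only if they agree within uncertainty. Otherwise, we will report each with its concentration and plan from the dilute end.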